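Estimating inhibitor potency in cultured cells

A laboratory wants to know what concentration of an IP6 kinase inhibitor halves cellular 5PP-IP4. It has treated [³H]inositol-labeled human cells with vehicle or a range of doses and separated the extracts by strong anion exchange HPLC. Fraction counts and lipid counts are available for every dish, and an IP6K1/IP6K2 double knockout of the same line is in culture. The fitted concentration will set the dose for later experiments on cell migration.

The answer depends on where the response scale reaches zero. The peak at the 5PP-IP4 position can be largely IP6K-dependent in untreated cells, but complete loss of these kinases leaves a co-eluting remnant. Halving the raw peak therefore requires more inhibitor than halving its IP6K-dependent part. A wide integration window adds to the error by including the earlier I(2,3,4,5,6)P5/I(1,2,4,5,6)P5 peak, which rises on IP6K loss.

Begin by confirming that the double knockout has no detectable IP6K3, IP7 or IP8. Single knockouts retain activity and cannot define zero. Label knockout and wild-type cultures in parallel for about five days in inositol-free medium with dialyzed serum, apply the treatments, and extract with cold 1 M perchloric acid.

Locate both minor peaks with standards. Recombinant IP6K1 produces 5PP-IP4 from labeled I(1,3,4,5,6)P5 with an ATP-regenerating system, and I(2,3,4,5,6)P5 from labeled IP6 with ADP. Fractionate finely and integrate each peak separately. Normalize first to lipid counts and then to the same experiment's vehicle-treated wild type.

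Let R be the resulting value at the 5PP-IP4 position for the knockout, and T the value for a given dose. The IP6K-dependent share of the control peak is 1 − R, and the fraction of that pool remaining is:

F = (T − R)/(1 − R)

Fit F against concentration using at least three experiments. The required dose gives F = 0.5, which corresponds to T = (1 + R)/2.

This calculation assumes a constant contaminant. If it increases in the knockout, 1 − R understates the dependent share. The remnant should be reported as unidentified, although digestion with a DIPP phosphatase could test whether it contains a pyrophosphate. Evidence for the pattern is limited to one cell line and one separation method, so R must be measured with the cells and gradient actually used.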